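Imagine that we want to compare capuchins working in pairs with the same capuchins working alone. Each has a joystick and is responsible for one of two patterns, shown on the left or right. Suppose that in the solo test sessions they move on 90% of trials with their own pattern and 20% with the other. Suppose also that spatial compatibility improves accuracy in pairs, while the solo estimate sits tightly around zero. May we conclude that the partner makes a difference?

An accuracy score in this task comes from two kinds of success: moving for your own pattern and keeping still for the other. With the patterns equally frequent, accuracy is the average of those two success rates.

Now, capuchins trained only to choose between two movements respond on nearly every solo trial. Averaging 100% and zero gives 50% regardless of compatibility, and the effect disappears by arithmetic. After go/no-go training, such animals show an effect alone. Results differ between laboratories, which is why you read your own animals' response rates, and why you train and retest those that always respond.

So look at ours. They move for 90% of their own patterns and keep still for 80% of the others, giving 85% accuracy in the control itself. They evidently understand the rule and can restrain the movement. A compatibility effect had room to appear.

We therefore proceed as usual. Test the interaction between compatibility and condition, and read a reliably larger effect in pairs as evidence that the partner matters.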